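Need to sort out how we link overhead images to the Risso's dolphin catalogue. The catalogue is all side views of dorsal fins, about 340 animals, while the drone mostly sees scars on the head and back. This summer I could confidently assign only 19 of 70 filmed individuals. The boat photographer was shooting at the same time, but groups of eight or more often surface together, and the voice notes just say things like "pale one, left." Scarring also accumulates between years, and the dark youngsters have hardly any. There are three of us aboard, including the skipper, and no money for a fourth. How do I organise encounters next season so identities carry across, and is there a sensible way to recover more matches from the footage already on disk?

Make the link by time and position: you need one surfacing where the drone and photographer demonstrably have the same animal. After that, its overhead view can become part of its catalogue record.

With a skipper, pilot and photographer, I'd work like this:

- Film and photograph the same GPS clock at the start of each flight, and say the time into a continuously running recorder.
- Keep the boat parallel to the group and at the edge of the drone's frame, so you can reconstruct the photographer's view. Then descend for scar detail without stopping the recording.
- Work one animal or small cluster at a time. The photographer leads, calling something like "shooting now, nearest boat, second from front," and the pilot confirms it's in view. The skipper just drives and keeps lookout.
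- When many surface together, shoot a wider burst to capture their order. Favour moments when one surfaces alone for definite links.
- Match that evening, and list who still needs linking.

For the existing footage, use your 19 known animals to recover the camera clock offset for each day they appear. A breach or other distinctive event seen by both cameras works too. Then find each fin photograph's moment in the video, compare surfacing order and neighbours, and track the animal to its clearest overhead frame. Go back to uncropped photographs, which often show head and back scars, and look for video frames where animals roll. Each new link can then be searched for in other encounters.

Keep dated overhead, left and right images for each animal, and match on the arrangement of old scars, allowing for additions. Have a colleague check matches blind, grade them certain or probable, and analyse only the certain ones. Give dark youngsters temporary IDs, using fin shape and nicks where possible and a consistently accompanying mother as supporting evidence. Some will remain identifiable only within an encounter.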